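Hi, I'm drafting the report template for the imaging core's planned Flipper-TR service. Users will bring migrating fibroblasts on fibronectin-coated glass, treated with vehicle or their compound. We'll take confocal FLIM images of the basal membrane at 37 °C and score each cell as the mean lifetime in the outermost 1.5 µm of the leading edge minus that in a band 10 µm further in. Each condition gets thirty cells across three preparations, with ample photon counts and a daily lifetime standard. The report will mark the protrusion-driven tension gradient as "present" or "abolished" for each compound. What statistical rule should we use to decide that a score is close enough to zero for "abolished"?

The usual rule for "close enough to zero" is an equivalence test, since a nonsignificant difference may only reflect noise. That presupposes, however, that a cell without a protrusion-driven tension gradient would score zero.

Ample photons and a daily standard largely dispose of fitting noise and drift, and subtraction within each cell cancels any uniform lifetime shift. Differences between the two regions remain. Flipper-TR reports lipid packing, which depends on composition as well as tension, and the edge and interior differ in adhesion and membrane traffic. A lamellipodium is also only about 0.2 µm thick, so the confocal section includes both its membranes, whereas further in it may exclude the upper membrane and include labeled vesicles with shorter lifetimes. The score could therefore stay well away from zero after the protrusive contribution has gone.

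Vehicle cells cannot reveal this offset, because they are still protruding. Moreover, a compound that changes adhesion or endocytosis could raise the inner band's lifetime and produce a zero score with the edge unchanged. Testing against zero thus risks wrong calls in both directions.

The service needs a measured baseline in each preparation: cells whose protrusion has been acutely arrested, with time-lapse confirmation that they remain spread. Calculate the compound-minus-baseline difference per preparation, and declare equivalence only if its 90% confidence interval lies within a preset margin. A quarter of the vehicle-to-baseline separation is a possible margin, though that is a judgment, and the two controls must separate clearly. With three independent preparations, many results will be inconclusive. Report both regional lifetimes too, so that a shift in the inner band is visible.

Because arrest can itself alter the membrane, even this comparison leaves "abolished" at real risk of overstating the result. The template should describe the edge-to-interior lifetime contrast as "retained", "equivalent to the protrusion-arrested control" or "inconclusive".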